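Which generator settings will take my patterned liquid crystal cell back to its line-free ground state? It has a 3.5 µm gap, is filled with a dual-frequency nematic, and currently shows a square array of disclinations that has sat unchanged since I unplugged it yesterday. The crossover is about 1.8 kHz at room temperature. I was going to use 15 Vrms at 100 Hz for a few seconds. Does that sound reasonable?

Your array survives unplugged, which tells me an energy barrier is holding it in place. Going straight to 100 Hz may lift the director yet let some squares come back once you disconnect.

Use the vigorous director fluctuations around crossover to disrupt the lines first. Set about 8 Vrms and turn the frequency down from 5 kHz to 1 kHz over tens of seconds, going slower if lines linger. Wait at the bottom for a mostly vertical, line-free cell, then disconnect. Success rates are unknown, so look again after relaxation, including without polarizers.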